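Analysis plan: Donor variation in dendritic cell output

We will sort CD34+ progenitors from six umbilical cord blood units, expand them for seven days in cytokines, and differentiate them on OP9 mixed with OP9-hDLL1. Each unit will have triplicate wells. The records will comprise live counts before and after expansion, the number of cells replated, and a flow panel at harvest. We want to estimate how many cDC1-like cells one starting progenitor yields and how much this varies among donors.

The culture design depends on where the progenitors come from. Those from non-mobilized adult blood may not multiply in cytokines alone and may do badly on OP9-only stroma. They would call for direct plating on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Ours come from cord blood, for which pre-expansion and OP9 feeders were developed, so we will proceed as written.

For each unit, the expansion factor will be the live count on day seven divided by the starting count. We will multiply this by the number of live human XCR1+CLEC9A+ cells harvested per replated cell to obtain yield per original progenitor. CD14+ cells will be excluded, and CD141 alone will not define the population, because monocytic cells can express it too.

Triplicates will be averaged within each unit. We will then report all six donor values with their median and range.

Experience with these culture systems is mixed across laboratories. We will therefore confirm expansion and gated output with the first unit before thawing the others.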